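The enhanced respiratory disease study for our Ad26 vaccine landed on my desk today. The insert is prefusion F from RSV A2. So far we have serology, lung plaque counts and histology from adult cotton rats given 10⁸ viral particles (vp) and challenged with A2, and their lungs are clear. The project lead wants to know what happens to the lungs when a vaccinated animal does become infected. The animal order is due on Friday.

Most people would first cut the vaccine dose and raise the A2 inoculum from 10⁵ to 10⁶ pfu. But I need rats with both vaccine-induced antibodies and replicating lung virus, and matched protection is close to all-or-none. Responders would stay protected, infected rats would mostly be nonresponders, and the extra inoculum would tend to raise alveolitis in every group.

I therefore need a mismatched strain and marginal vaccination together.

First, I will use RSV B Wash 18537 at the usual 10⁵ pfu, seven weeks after vaccination, and take lungs five days later.

Second, I will put most animals at 2×10⁵ to 6×10⁵ vp, weighted toward the bottom. From about 10⁶ vp upward, I should expect cross-protection to remove nearly all breakthrough.

Third, since that window rests on one vaccine and one B strain, I will pilot our lot in two- to threefold steps, looking for roughly three quarters to seroconvert. Group size is the number of seropositive, infected rats needed divided by their pilot fraction. If I want 18 and the fraction is a third, I order 54 plus spares.

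Fourth, I will bleed before challenge and count either binding or neutralizing antibodies as positive. That lets me separate seronegative infected, seropositive infected and seropositive protected rats.

Fifth, I will confirm that formalin-inactivated vaccine gives significantly more alveolitis than mock vaccination or prior infection, then compare each subgroup with all three controls. Seropositive infected rats can sit slightly above the negative controls while far below the positive one, and pooling could hide that.

Some protective-dose groups stay in, because protein vaccines can enhance pathology without culturable virus. If the lead insists on an A2 arm, I will add lung NS1 RT-qPCR and report it separately, since RNA does not prove infectious virus. Even reassuring results will not exclude risk in infants.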